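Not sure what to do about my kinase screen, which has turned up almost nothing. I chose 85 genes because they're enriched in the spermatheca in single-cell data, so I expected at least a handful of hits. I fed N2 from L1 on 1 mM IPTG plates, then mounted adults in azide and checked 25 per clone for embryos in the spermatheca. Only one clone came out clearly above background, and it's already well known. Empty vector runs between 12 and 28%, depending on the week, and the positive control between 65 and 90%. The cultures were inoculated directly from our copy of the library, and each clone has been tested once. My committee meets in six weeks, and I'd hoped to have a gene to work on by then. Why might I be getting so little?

My best bet is that the screen could only detect severe defects. With 25 worms and a 20% background, a clone that truly doubles occupancy would miss significance more often than not, so most of your negatives are inconclusive. In order, I'd consider these causes:

- Noise is hiding moderate hits. Score tightly synchronized day-one adults, blind and promptly after mounting, against same-day vector. Aim for 50 worms in each of three runs.
- Knockdown is weak, which a potent positive control can conceal. Use fresh cultures and IPTG plates, and try rrf-3 at 20°C with its own controls, or feed for two generations.
- Some clones are wrong or mixed. Streak on ampicillin plus tetracycline and sequence single colonies.
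- The kinases are redundant or dispensable, since enrichment doesn't imply requirement. Paralogs may need knocking down together.
- Some defects only show in live, immobilized worms, possibly because crawling helps expel embryos. It's unclear how common this is, and checking takes movies.

This week, rank clones against their own week's vector and sequence the best 12 to 15. In weeks two and three, retest them in N2 and rrf-3 side by side. Hits in both point to noise in the original screen, while hits only in rrf-3 suggest weak knockdown. Also note misshapen eggs and backed-up oocytes, because occupancy misses entry defects.

Spend weeks four and five repeating and filming ovulations for the best two or three. Film a few negatives too, starting with paralogs or pathway partners of hits, using at least five bead-immobilized worms each and identically mounted vector controls. Treat unfilmed negatives as unresolved. Order available mutants for your favourites now, so you have a fallback before the meeting.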